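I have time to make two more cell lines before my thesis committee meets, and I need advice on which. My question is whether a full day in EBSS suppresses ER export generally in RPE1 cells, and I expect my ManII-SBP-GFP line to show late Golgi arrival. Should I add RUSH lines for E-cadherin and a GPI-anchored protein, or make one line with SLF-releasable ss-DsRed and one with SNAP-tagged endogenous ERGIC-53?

Make the ss-DsRed and ERGIC-53 lines. Extra RUSH cargoes all depend on biotin uptake and unhooking, so even unanimous delays could come from release. The second pair gives you another trigger and a cargo needing none.

Compare fed and starved cells in all three lines, timing Golgi arrival for the reporters and accumulation at new peripheral sites for ERGIC-53. At 24 hours, expect ManII to lag while the others run at about fed rates. If so, tell your committee that the delay is specific to that cargo or assay.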